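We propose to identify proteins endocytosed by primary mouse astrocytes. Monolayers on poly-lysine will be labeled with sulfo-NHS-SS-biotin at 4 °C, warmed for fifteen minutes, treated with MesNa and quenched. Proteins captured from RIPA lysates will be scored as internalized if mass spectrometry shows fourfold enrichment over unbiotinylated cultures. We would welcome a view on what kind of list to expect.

The scoring assigns a location to a molecule because its tag withstood a treatment. Tags can persist through shelter or through simple incomplete reaction, and when most begin unsheltered, the second route can supply much of the signal.

I would therefore expect true cargo, possibly mixed with plentiful, nearly stationary surface proteins whose biotin escaped MesNa. Both would clear the fourfold threshold. For astrocytes this is only a suspicion. Even in HeLa, findings are mixed, with residuals from under 0.1% to roughly 2%, for reasons nobody has tested.

Please add a pilot measuring uptake alongside labeled, never-warmed, stripped astrocytes, both as fractions of unstripped signal. If that control is a substantial part of the warmed signal, incubate the quenched, intact monolayers with free streptavidin (25–50 µg/mL, 30 minutes, cold), then wash five times before lysis. Support for this block comes from one group, so titrate it: the control should drop to the unlabeled level while warmed cells keep their internal staining. Finally, budget for an identically handled never-warmed sample in the mass spectrometry, and score proteins only after subtracting it peptide by peptide.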